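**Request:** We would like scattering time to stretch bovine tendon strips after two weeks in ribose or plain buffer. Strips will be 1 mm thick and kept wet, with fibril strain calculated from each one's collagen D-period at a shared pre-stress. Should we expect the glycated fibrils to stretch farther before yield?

**Reply:** Your calculation uses a reference that is itself exposed to the variable under test, and a sinking reference lifts the result. In yeast DNA repair assays, for instance, a mutation can reduce the control colony count, making repair look better than it is.

Your equivalent of that count is the initial period, D₀. If ribose shortens it, you could see higher strain although the fibrils reach no longer a period.

That is only a suspicion for your material. In rat-tail tendon, however, strong methylglyoxal glycation shortens D₀ by 1–2 nm, approaching the native 2.4 nm extension to yield. Please compare D₀ between groups first, judging any gap against your controls' extension. If it is negligible, use ordinary strain. Otherwise, lead with absolute D at yield and stiffness in MPa/nm, and list percentages afterwards.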